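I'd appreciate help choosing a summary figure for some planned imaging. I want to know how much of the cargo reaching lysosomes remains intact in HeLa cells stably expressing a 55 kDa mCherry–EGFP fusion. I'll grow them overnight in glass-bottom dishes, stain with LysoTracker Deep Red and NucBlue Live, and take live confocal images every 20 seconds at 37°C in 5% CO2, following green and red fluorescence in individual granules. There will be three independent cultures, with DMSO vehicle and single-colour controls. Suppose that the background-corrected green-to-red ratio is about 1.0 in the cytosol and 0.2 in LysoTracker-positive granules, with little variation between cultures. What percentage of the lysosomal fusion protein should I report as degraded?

The two halves of this fusion respond very differently to acid. EGFP has a pKa of about 6 and loses most of its fluorescence at the lysosomal pH of 4.5–5, even when the protein is completely intact. mCherry, with a pKa around 4.5 or below, stays much brighter and is also fairly resistant to lysosomal proteases. A fusion molecule therefore turns from yellow to red simply by entering an acidic compartment, which is exactly what LysoTracker selects for.

You shouldn't report any percentage degraded from these data. The tempting figure is 80%, but it assumes that intact protein has the same green-to-red ratio in granules as in cytosol. As a rough estimate, intact EGFP retains a quarter of its fluorescence at pH 5.5 and a tenth or less at pH 5. Acidity alone can therefore account for your whole drop, and a ratio of 0.2 is compatible with either no cleavage or extensive cleavage. Agreement between cultures, DMSO and single-colour controls cannot distinguish these, and nor can watching green fade in individual granules.

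For the summary figure, plot the cytosolic and granule ratios for each culture and describe an 80% lower green-to-red ratio in acidic granules, consistent with delivery to an acidic compartment.

To estimate how much survives, mark the granules first, then rapidly neutralise them with ammonium chloride, or clamp the pH near 7.4 with nigericin and monensin in high-potassium buffer, and reimage within minutes. Green that returns was quenched, while any remaining deficit reflects EGFP that was degraded or irreversibly denatured. Since a cut linker can leave both halves fluorescent, the direct test of intactness is an anti-mCherry immunoblot of isolated lysosomes, protease-treated to remove externally bound protein, comparing the 55 kDa band with the roughly 27 kDa and smaller fragments.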